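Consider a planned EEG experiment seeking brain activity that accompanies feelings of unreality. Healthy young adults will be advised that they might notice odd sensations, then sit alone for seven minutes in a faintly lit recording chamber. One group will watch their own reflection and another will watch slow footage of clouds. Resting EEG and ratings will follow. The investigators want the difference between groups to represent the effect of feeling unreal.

Make the control a factual article, read under matching conditions. The reason follows from subtraction.

Let M be the mirror's increase in depersonalization/derealization (DPDR), and C the control's. The contrast is M − C, which equals M only when C is zero.

Nature footage makes C positive in average and high trait dissociators, shrinking the contrast. With reading, C is undetectable at every trait level.

For absorption, C is positive at all levels with video, and in average and high dissociators with reading. Therefore use reading, and estimate both changes from before-and-after ratings in each arm.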